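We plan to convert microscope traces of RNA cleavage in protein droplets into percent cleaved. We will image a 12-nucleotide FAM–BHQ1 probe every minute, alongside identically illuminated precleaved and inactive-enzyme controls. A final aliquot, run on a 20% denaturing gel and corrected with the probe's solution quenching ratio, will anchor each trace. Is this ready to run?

Photobleaching is the obvious concern, but your precleaved control will track it. I would look instead at the constant being carried across a processing step, since it will portray processed material as unchanged. Hydrogel printers get caught this way: stiffness taken from cast samples greatly overstates that of bath-printed ones, probably because printing introduces pores.

Your ratio portrays electrophoresed probe as still strongly quenched. If it isn't, the anchor will be too low and will shrink every trace with it.

So make one change first. BHQ1 can shed most of its quenching in the gel, probably by chemical modification, making intact probe more than half as bright as product. Run equimolar intact and fully cleaved standards, and let f be cleaved intensity divided by intact. Calculate the anchor from product and substrate bands as P/(P + f × S). Then subtract the inactive control from each trace, and scale it to that fraction at the sampling time.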